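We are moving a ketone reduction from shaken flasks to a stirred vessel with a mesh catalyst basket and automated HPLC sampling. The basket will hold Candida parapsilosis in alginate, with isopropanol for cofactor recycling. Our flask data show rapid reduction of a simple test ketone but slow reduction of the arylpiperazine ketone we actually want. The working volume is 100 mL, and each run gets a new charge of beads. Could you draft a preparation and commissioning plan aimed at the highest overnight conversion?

Since you replace the charge each time, make zinc alginate your leading candidate. Filling the basket with conventional calcium beads treats the gel as mere packaging, yet the crosslinking ion influences the reaction. With this yeast, fresh zinc beads can add tens of percentage points on a sluggish ketone, even one bearing a piperazine. Their shortcoming is that they fade faster when recycled repeatedly.

1. For each batch, dissolve 0.8 g sodium alginate in 40 mL water at 50 °C. Once it is cool, add 4 g lyophilized cells suspended in 20 mL water and mix for one hour.
2. Form 1.5–2 mm beads by dripping one batch into chilled 2% w/v zinc chloride and another into equally concentrated, chilled calcium chloride.
3. Leave both for 12 hours. Zinc beads remain effective after this exposure.
4. Rinse three times with 50 mM Tris at pH 7.5.
5. Charge 30 g beads per 100 mL of 25 mM Tris, pH 7.0, containing 10 mM target ketone and 4% v/v isopropanol. Agitate at 30 °C, keeping the speed identical between runs.
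6. Program samples for 2, 4, 8 and 24 hours. Commission with the target itself, because your quick test ketone may finish alike in both gels.
7. Run a free-cell control with the same biomass and ketone concentration, and verify enantiomeric excess before increasing the volume.

Why zinc helps is unresolved. The yeast's carbonyl reductase contains zinc, but the gels may also differ in permeability. That enzyme can recycle NADH using isopropanol, so harm to cell viability may be unimportant.

Keep the calcium run, because these conditions are unoptimized, derive from one strain and need confirming in your basket. Revisit the choice if you switch to glucose, which depends more on intact metabolism, and favor calcium if one charge must eventually last many cycles.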